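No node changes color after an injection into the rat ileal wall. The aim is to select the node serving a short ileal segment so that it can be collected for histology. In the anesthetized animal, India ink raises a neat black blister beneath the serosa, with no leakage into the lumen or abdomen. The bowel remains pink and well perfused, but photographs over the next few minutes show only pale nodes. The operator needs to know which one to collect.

Switch to black Chinese calligraphy ink, such as AMI, before altering your technique or concluding that the segment drains poorly. A clean blister indicates correct placement, which makes the tracer the first suspect.

In mouse intestinal subserosa, India ink and graphite remain at the injection site without visibly draining. Calligraphy ink also remains local, but marks the node within seconds. Particle size, aggregation or binder might account for this, although the cause is untested. Avoid falling back on 2% Evans blue or Chicago blue, which spread enough in mice to implicate extra nodes.

These are qualitative mouse observations on one brand of each ink, so check the remedy in a rat before collecting samples. With the nodes visible and video running, insert a 29G needle horizontally, bevel up, into the ileal subserosa. Start with the mouse volume of 10 µl, using the ink as supplied. Accept it if the blister stays compact and a lymphatic and node darken within one minute. Follow that vessel to choose your node. If a good blister still yields nothing, try another calligraphy ink.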